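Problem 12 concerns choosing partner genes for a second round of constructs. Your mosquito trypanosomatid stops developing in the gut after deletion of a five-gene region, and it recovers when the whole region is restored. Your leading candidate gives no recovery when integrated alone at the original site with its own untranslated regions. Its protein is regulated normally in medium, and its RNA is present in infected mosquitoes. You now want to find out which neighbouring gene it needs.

Most people start building gene pairs. That assumes the candidate's protein was present in the mosquito, which neither culture protein nor gut RNA establishes, because regulation is largely post-transcriptional. Before cloning, run immunofluorescence on gut-derived single-gene and whole-region cells, taking background from gut-derived deletion cells. Match stages by morphology. Search for partners if the protein's amount, timing and location agree. If it is missing from a stage that stains in controls, redesign the construct. If cells arrest before that stage, its absence could be cause or effect, and the need for a partner remains unproven.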